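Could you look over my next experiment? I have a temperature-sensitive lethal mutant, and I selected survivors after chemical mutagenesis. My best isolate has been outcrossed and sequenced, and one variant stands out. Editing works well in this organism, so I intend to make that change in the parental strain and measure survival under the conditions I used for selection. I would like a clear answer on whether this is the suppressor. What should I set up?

Add some slightly milder temperatures. Your isolate may have passed selection with help from other variants, even ones that remain after outcrossing. On its own, a real suppressor could improve function and still give almost no survivors under the original conditions.

First, lower the parent's temperature from the selection value by 0.5°C at a time until survivors appear. Fix that range as your assay before looking at edited lines. Half a degree can matter, but the evidence is too limited to predict your window.

Next, make independent edits in the parent, undo the variant in the isolate, and add it to wild type. Run these alongside the parent and isolate throughout the range, with identical timing and a thermometer beside the samples. Compare surviving fractions within each temperature and report every condition. If the variant is harmful alone, judge rescue against the product of the two single-mutant fractions.

Rescue confined to milder conditions means partial suppression, while lost rescue after undoing the variant means the isolate depends on it. Rule it out only when both tests are negative, including near the parent's threshold.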